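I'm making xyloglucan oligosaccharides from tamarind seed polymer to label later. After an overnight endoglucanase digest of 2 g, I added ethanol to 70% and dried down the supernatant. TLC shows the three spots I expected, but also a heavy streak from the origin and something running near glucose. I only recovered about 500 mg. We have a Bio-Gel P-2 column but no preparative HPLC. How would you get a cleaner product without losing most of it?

I'd redigest the material, then clean it up on your P-2 column. Incomplete digestion would explain both the streak and the low yield, with most of the missing mass in the ethanol pellet. Some finished oligosaccharide may be trapped there too. The fast spot is probably glucose or galactose, from enzyme side activities or additives, and needs removing because it will compete in reducing-end labelling.

First, run a TLC of the product, redissolved pellet and enzyme alone, beside glucose and galactose. Include small portions of product and pellet redigested overnight. If the streak gives way to your three spots, digestion was incomplete. If the fast spot grows at their expense, switch to a purer endoglucanase or a xyloglucanase. A streak that persists may be salt or overloading, so try a fivefold dilution.

For the main digest, dissolve the pellet, or fresh polymer if you discarded it, at about 1% in hot water. Stir until no gel lumps remain, as these digest poorly. Cool, add your crude product and 20 mM ammonium acetate at about pH 5, and digest at the enzyme's recommended temperature. Add more enzyme after several hours and continue until the TLC stops changing, usually within 24 to 48 hours. Boil for ten minutes, centrifuge and concentrate, skipping the ethanol.

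Run the P-2 in water, loading no more than about 2% of the bed volume. For a 2.5 by 100 cm column, start with 200 to 300 mg in 5 ml and collect 4 ml fractions. Your oligosaccharides will emerge soon after the void and well before monosaccharides, so collect early. Pool by TLC, rerun mixed edge fractions and freeze-dry. The three species will overlap, which is fine for most labelling. Over a gram is a reasonable target if you still have the pellet.

If resistant polymer makes the sample viscous, keep the ethanol step, but wash the pellet twice with 70% ethanol and pool the supernatants.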